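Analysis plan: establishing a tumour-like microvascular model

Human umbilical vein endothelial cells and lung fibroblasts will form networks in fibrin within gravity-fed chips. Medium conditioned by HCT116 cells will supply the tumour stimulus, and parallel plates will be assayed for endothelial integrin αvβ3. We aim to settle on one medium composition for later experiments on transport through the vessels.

Most people would begin by selecting the composition with the highest αvβ3 signal. However, that signal keeps growing with dose, while networks given one-half conditioned medium or more become grossly misshapen and perfuse inconsistently. Our primary outcome will therefore be dextran perfusion on day seven.

VEGF and FGF will be removed at 24 hours. From 48 hours, a few chips each will receive no conditioned medium, one-third, one-half, or one-half cell-free DMEM with serum. For each group, we will report perfused chips out of all chips seeded, together with diameter relative to unconditioned controls. We expect one-third to preserve flow and widen vessels by about half.

Is one-third certain to succeed? No. It works with these cells on this schedule, but the upper boundary was judged qualitatively and may move with the recipe. If unconditioned chips perfuse and one-third chips do not, we will test a smaller fraction.

We will adopt one-third if it alters shape and perfuses dependably, regardless of stronger marker signals at higher doses.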